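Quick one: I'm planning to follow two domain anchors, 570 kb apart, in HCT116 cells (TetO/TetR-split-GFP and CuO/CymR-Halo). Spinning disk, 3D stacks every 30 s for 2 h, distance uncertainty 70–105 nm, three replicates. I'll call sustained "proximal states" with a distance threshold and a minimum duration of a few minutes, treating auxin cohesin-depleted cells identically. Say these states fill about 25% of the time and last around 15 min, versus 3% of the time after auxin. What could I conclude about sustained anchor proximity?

Your 30 s sampling is the first thing to weigh, since it will miss fleeting encounters and could join two episodes separated by a brief excursion. But a 15 min state spans about 30 frames, and regular sampling estimates time spent below a threshold without systematic bias. Unseen gaps would have to fill much of each episode to erase your contrast. Merging could lengthen the apparent lifetime somewhat, but brief encounters are outside your definition anyway.

Next, does identical analysis make the errors cancel? Localization noise can break up or create runs, but 70–105 nm uncertainty is unlikely to produce an eightfold difference if spot quality is similar in both conditions. Chance proximity cancels less well. Removing cohesin expands the whole domain, whereas in untreated cells partial loops bring the anchors closer even when nothing holds them together. The 3% is therefore the background for a cohesin-free chain. That matters if you subtract it to count fully closed loops, but proximity caused by partial loops is still real, cohesin-dependent proximity.

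You could conclude that these anchors spend about a quarter of their time in sustained proximity, in episodes of around 15 min at your resolution, and that this depends largely on cohesin. Report the threshold and minimum duration with those figures, and allow for episodes cut off by the ends of the movie. The result fits transient cohesin-mediated looping, although it does not establish molecular contact or a CTCF-anchored loop 22% of the time.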